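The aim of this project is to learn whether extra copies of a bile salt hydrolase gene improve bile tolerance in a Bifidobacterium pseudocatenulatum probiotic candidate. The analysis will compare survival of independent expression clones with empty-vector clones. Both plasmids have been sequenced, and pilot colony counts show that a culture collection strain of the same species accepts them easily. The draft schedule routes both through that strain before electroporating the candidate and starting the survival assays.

Prepare both plasmids in dam⁻ dcm⁻ E. coli and transform the candidate directly. The survival comparison needs independent clones, and the scheduled detour could leave us without them. A same-species donor may protect none of the candidate's restriction sites, and its methylation can yield fewer transformants than unmethylated DNA. Its own ease of transformation says nothing about compatibility. We will switch only to a restriction-deficient derivative of the candidate with intact methylation, or to a verified compatible donor. The size of the penalty is uncertain, so verification will require matching methylomes or outperforming unmethylated plasmid in the candidate.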